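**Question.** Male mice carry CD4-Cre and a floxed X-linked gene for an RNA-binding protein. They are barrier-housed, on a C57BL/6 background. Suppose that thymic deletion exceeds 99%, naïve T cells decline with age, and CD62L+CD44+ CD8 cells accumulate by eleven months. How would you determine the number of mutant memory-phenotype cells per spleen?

**Model answer.** One population is growing while its supposed source shrinks, after a manipulation that is not quite complete. When altered cells are disadvantaged, rare unaltered ones can multiply in their place. Here, lymphopenia would drive undeleted T cells to divide and acquire CD44. Counting by surface markers would then overestimate mutants and falsely suggest enhanced memory differentiation.

Escape must therefore be tested first. Obtain absolute counts of naïve, CD62L−CD44+ and CD62L+CD44+ cells in both CD4 and CD8 lineages, from young and aged mice. Sort and genotype each, even where frequencies look normal.

Where floxed and deleted bands coexist, use qPCR to calculate r = 2^(−ΔΔCt), normalising the floxed exon to an unaffected locus and to Cre-negative floxed cells. The gene is hemizygous, so mutants number the subset count multiplied by (1 − r). An r near 1 indicates mutant loss with compensatory outgrowth of undeleted cells.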